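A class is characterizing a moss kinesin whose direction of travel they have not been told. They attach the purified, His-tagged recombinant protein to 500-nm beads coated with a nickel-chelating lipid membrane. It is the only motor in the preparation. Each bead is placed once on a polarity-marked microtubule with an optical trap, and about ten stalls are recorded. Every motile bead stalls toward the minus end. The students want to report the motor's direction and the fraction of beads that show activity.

Question 1. When can a series of one-way stalls give a false picture of a bead?

It can do so when the bead might carry opposing motors, as after incubation in a cell extract. Only a small region of the surface reaches the microtubule, and the bead probably turns little while it is held there. Repeated stalls then reveal the motors engaged in that orientation, while an opposing motor elsewhere goes unnoticed. To find out what such a bead carries, one lifts it, lets it tumble with the trap off, and retests it, treating each placement as one trial.

Question 2. Does that concern affect the students' conclusion?

It does not, because their beads received a single purified motor. Whichever side faces the microtubule, any pulling comes from the same protein, and there is no second species to uncover. Turning the beads would add work without changing the answer about direction. The straightforward reading is correct, and this kinesin moves toward the minus end under the assay conditions. That is a reasonable result, since members of the kinesin-14 family travel that way.

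Question 3. How should they complete the analysis?

They should use the recordings they already have. First, they confirm the polarity mark on each microtubule and exclude any that are ambiguous, because a misread mark would invert the answer. Second, they identify stalls by one consistent rule, requiring movement away from the trap center, a plateau, and a snap back. Third, they assign each motile bead a direction and check that beads on different microtubules agree. Fourth, they divide the number of motile beads by the number tested, using the same waiting time for all, to obtain the usual motile fraction. Finally, they report minus-end-directed motion, together with that fraction, the waiting time, and the numbers of beads and microtubules examined.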